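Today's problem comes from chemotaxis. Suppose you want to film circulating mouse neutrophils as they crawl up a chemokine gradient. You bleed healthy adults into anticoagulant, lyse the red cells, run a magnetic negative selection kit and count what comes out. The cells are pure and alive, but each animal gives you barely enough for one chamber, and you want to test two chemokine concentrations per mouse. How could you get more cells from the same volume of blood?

The most useful change comes before the bleed: remove the donor's platelets. Mouse neutrophils often have platelets stuck to them, and the kit probably throws those aggregates away. You might suggest a slow spin, but that clears only free platelets. You might suggest AMD3100, but that mobilizes a different mix of cells and leaves the loss untouched.

So, with ethics approval, inject about 2 µg/g of anti-GPIbα antibody intravenously, several hours to a day ahead. Handle the mice gently, since they now bleed easily. Confirm by CD41 staining that platelets have dropped by over 90%, then bleed terminally and select as before.

You may get two to three times as many cells. The evidence is thin, though, and your kit and anticoagulant may matter, so pilot this against isotype-treated donors. Divide purified neutrophils by starting neutrophils, which tells you whether you really lost fewer. Adopt depletion if that fraction rises while purity, viability, CD62L, CD11b and adhesion hold steady. Skip it if few Ly6G-positive cells carry CD41 to begin with.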